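Pore sizes from a distance transform can be too small even when the segmentation is correct. In phase-separated blends of highly functionalized gelatin methacryloyl and tyramine-modified poly(vinyl alcohol), long separation leaves droplets of matrix trapped inside the pores. The automated maximum diameter then falls below both manual measurements and the automated value for a less functionalized blend, although the two blends agree at short times. Taken at face value, this reads as slower coarsening. Watch for it whenever you size pores or domains by distance to a boundary, especially if one formulation suddenly falls behind.

The transform measures to the nearest boundary, so it treats a droplet as a wall. A central droplet of diameter d in a spherical pore of diameter D cuts the result to (D − d)/2, so even a speck can halve it. More accurate segmentation cannot help, because the droplet really is matrix. Droplets are a likely explanation for the whole gap between the blends, though part of it could be a real difference that manual measurement hides by reading larger.

1. Check the coarsest stacks from every formulation for matrix islands inside pores. Follow them through neighbouring slices, because real struts look like islands in a single slice.
2. If you find any, measure the affected pores manually, wall to wall and ignoring the droplets, and mark those values separately. Include droplet-free stacks as a control. This is workable, though the values can scatter more and should be treated as estimates.
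3. To keep the analysis automated, first try filling the islands. In a copy of the mask, reassign islands that are fully enclosed in 3D to pore space, and rerun the transform for every condition alike. Validate the result against manual measurements, since droplets cut by the edge of the stack escape filling. Keep the original mask for phase fractions.

The discrepancy is known in that one blend at late separation. The geometry applies wherever inclusions are segmented as matrix, so inspect other materials too. If the pores contain no islands, keep the automated diameters. If they do contain islands, remeasure them before concluding that one formulation has smaller pores.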